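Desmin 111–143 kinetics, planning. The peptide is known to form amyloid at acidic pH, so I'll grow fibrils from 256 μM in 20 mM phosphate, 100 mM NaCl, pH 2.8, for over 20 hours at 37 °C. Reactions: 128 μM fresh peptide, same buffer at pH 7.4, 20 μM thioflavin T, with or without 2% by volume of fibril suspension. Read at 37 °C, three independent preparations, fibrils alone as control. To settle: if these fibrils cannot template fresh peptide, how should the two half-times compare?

Thioflavin T reports the accumulation of amyloid. Unseeded peptide must nucleate before it can grow, which produces the lag. Competent seeds supply ready-made ends, and sometimes surfaces for further nucleation, so they shorten the half-time. Fibrils that cannot recruit fresh peptide leave it to nucleate on its own.

The addition is 2% of 256 μM, or about 5 μM in monomer equivalents, which is 4% of the fresh peptide. That is normally ample to reveal seeding.

Could acid carried over with the fibrils speed aggregation and imitate seeding? At pH 2.8 the stock buffer is mostly dihydrogen phosphate, and a fiftyfold dilution adds only about 0.4 mM of it to 20 mM buffer at pH 7.4. The pH should fall by roughly 0.05 unit, far short of the acidic growth conditions, and the salt is unchanged. Even if every added fibril dissolved, the monomer concentration would rise by only 4%, shifting the half-time by a few percent. Both effects are small beside the usual scatter in nucleation.

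Intact fibrils may raise the starting fluorescence. Subtract the fibrils-alone trace, normalise each curve between its baseline and plateau, and compare half-times within each preparation.

If the fibrils cannot template, the two half-times should be the same within replicate variation, giving a seeded-to-unseeded ratio near 1 and similar lags. A large, reproducible shortening would mean that the fibrils do promote assembly at pH 7.4.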